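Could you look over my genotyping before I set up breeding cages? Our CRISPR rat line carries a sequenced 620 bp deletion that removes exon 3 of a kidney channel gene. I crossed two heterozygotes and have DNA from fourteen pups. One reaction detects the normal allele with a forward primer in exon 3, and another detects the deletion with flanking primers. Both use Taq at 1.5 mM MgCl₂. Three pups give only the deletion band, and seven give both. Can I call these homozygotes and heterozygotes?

The usual approach is to read a wild-type band as proof of an intact allele, and its flaw appears when the mutation is only a few bases long. The primer can then still bind the edited site, and Taq at 1.5 mM MgCl₂ may extend it, making a biallelic mutant look like a carrier. Such alleles call for testing both hotter annealing and roughly 0.8–1.0 mM MgCl₂. Success varies between labs, so you would check each on known mutants.

Your forward primer, however, lies in exon 3, and the deletion removes that whole exon. The mutant chromosome has no nearly matching site to prime from, so your ordinary conditions are appropriate.

1. Keep your present mix and cycling program.
2. Confirm that a heterozygous parent gives both bands, wild-type DNA gives no deletion band, and water gives nothing.
3. Record the three pups with only the deletion band as homozygotes. That band also shows that their DNA amplifies.
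4. Record the seven with both bands as heterozygotes, and set up your cages.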